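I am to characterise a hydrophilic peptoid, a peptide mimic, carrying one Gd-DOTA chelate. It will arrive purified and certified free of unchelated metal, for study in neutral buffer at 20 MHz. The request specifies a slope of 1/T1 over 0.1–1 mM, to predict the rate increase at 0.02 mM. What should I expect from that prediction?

Most people would worry about free gadolinium, but the certificate excludes it, and DOTA holds the metal tightly at neutral pH.

What bothers me is that the calculation settles the shape of the relationship before seeing any data. When the imposed shape is wrong, the fitted coefficients distort to make up for it. I remember this from tumour fluorescence, where forbidding a rising background forces stray lamp light into the marker estimate and probably understates faint signals.

My imposed shape is a straight line, with only its slope and intercept available to absorb curvature. Even short hydrophilic peptides with one chelate can double their r1 between about 0.02 and 2 mM, probably because they associate and tumble more slowly. That rests on few compounds, and a peptoid may differ. Still, I suspect a respectable-looking line whose slope predicts too much at 0.02 mM.

To find out, I will assay the stock for Gd and prepare 0.02, 0.05, 0.1, 0.25, 0.5, 1, 1.5 and 2.5 mM, solubility permitting. I will replicate the blank and weakest samples, calculate r1 = [1/T1 − 1/T1(buffer)]/c for each, and plot it against log concentration. If it is constant, I will supply the requested slope. If it rises, I will supply the curve and base the prediction on the measured 0.02 mM value.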